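Anyone tracking injected cells by PET would naturally assume that radioactivity in bone means cells in bone. But dying cells release their radioactive metal label, which circulates and settles in the skeleton. The scan overstates how many cells arrived, and scanning more animals only makes the wrong figure more precise.

What is general here is that a durable signal can part company with the thing it represents, and then credit that thing to the wrong place. Now take a problem from nuclear organisation.

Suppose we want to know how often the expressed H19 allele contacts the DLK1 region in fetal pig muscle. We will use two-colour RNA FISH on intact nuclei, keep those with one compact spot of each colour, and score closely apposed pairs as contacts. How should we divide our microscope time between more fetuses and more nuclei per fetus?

The allele corresponds to the injected cell, and its RNA to the metal. In this tissue, expect about three quarters of single H19 spots to lie away from both H19 loci, probably because the transcript moves. We could score contacts the gene never made and miss ones it did, so even the direction of the net error is unknown. Replication won't remove it.

Imagers can give a drug that clears loose metal. We have to see the source itself, because until RNA–DNA FISH shows coincidence, a spot gives only the RNA's position. Spend the first sessions developing the RNA signal with tyramide, denaturing, and probing the locus in another colour. Measure three-dimensional separations against a cutoff of about 1 µm. Expect to replace H19 with validated nascent IGF2 RNA, which marks the paternal copy of the region. With imprinting independently established, the untagged copy is presumably the maternal, H19-expressing one. Score contacts between DNA signals, and use their variation among pilot fetuses to allocate your replicates.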